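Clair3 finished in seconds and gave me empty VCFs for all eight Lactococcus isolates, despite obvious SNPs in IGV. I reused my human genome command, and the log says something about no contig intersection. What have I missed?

You're almost certainly missing --include_all_ctgs. By default, Clair3 only calls on the standard human chromosome names (1 to 22, X and Y, with or without "chr"). Your Lactococcus contigs match none of them, so it found nothing to do and exited.

Add that flag and test one isolate in a fresh output directory. If the message persists, check these in order:

1. Look for leftover human options. Remove any --ctg_name, --bed_fn or --vcf_fn that refers to human data, since each restricts where Clair3 calls.

2. Confirm that --ref_fn points to the exact Lactococcus FASTA you mapped against. Compare the names and lengths from samtools idxstats on your BAM with the first two columns of the reference's .fai file. Even a missing accession version suffix breaks the match. If they differ, supply the original FASTA or remap.

3. Rebuild the indexes with samtools faidx and samtools index if either file has changed. If you use a container, also use absolute paths and check that the files and indexes are mounted.

As a fallback, pass your contig names explicitly to --ctg_name, separated by commas, and include the plasmids.

Before running all eight, adapt the rest of the command for bacteria. Add --no_phasing_for_fa, since there is nothing to phase, and --haploid_precise, which suits pure isolates. Use --haploid_sensitive instead if you also want mixed sites, accepting more false positives. Check that --platform and --model_path suit these reads too. For nanopore data, the model should match the chemistry and basecaller, because the wrong one can run without complaint and give poorer calls.

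A proper run should take minutes rather than seconds. Load merge_output.vcf.gz beside the BAM in IGV and confirm that a few of your obvious SNPs are there and marked PASS, then launch the other seven. With nanopore reads, --haploid_precise can silently drop real SNPs that Clair3 mislabels as heterozygous, so if a clear one is missing or every SNP matters, also run BCFtools and check read counts where the callers disagree. It's worth having your script flag any VCF with no records, so that a failed run is never mistaken for an isolate identical to the reference.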